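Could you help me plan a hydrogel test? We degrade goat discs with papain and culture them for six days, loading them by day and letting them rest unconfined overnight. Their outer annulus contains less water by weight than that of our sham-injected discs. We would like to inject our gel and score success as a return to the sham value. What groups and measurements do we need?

Add discs sampled on dissection day from every goat, and take your hydration target from them. Sham outer annulus can absorb water in culture. Your papain discs might already be near native, in which case reaching the sham value would mean overhydrating them.

1. Pilot fresh against sham discs. Support for this swelling is sparse and inconsistent across laboratories, so confirm it in goats and use the variability to set your sample size.

2. Randomize within goat to fresh, sham, papain and papain plus gel. Fix the rinse, the harvest hour and an equivalence margin in advance.

3. Collect roughly 50 mg each of outer annulus, inner annulus and nucleus. Weigh promptly, freeze-dry until stable, and express the mass lost as a percentage of wet mass.

4. Compare the cultured groups with fresh tissue and each other by region, allowing for goat and multiple comparisons.

If papain tissue falls below fresh, that shortfall is what your gel must restore. If the interval for that difference sits within your margin, there is no meaningful water deficit there to repair.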